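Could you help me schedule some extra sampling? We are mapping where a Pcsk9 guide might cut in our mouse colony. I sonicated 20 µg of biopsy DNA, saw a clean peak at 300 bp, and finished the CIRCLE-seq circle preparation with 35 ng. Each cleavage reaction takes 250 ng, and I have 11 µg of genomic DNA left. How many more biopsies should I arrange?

Hold off on biopsies and try enzymatic fragmentation first. Sonicated DNA can be the right size yet yield few circles, so scaling up may just repeat an avoidable loss. Transfer 3.5–4 µg into EDTA-free buffer, digest it to around 300 bp with a kit such as KAPA HyperPlus, and continue through circle purification. That amount can provide a full reaction, although the benefit is not well established across laboratories. Measure your circles per microgram of input, and arrange sampling only if your stock still cannot cover every reaction and control.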